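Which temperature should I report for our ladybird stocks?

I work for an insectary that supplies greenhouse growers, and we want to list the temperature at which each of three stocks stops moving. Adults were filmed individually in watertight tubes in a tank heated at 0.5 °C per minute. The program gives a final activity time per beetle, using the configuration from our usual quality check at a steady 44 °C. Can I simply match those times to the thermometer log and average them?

Those times begin as changes between video frames. The program discards changes below a noise threshold and treats the last surviving signal as the beetle's final movement. A feeble leg twitch may be discarded, while a bubble passing a comatose beetle may count.

At steady heat, lost twitches can make knockdown much too early. Carry the same threshold into a warming tank, though, and overestimation becomes the likelier error, probably because warming produces artifacts that the calibration never included. Just one is enough. Since temperature error is heating rate times timing error, a signal four minutes late would add 2 °C to a beetle's limit.

Before averaging, do the following.

1. Put dead ladybirds through the complete heating run and see whether their apparent activity increases with temperature. Each species and assay needs its own noise estimate.
2. Add up activity in intervals of about 15 seconds. Deduct the largest interval total from the dead beetles, and record anything negative as zero.
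3. Draw each live beetle's activity against the logged temperature. Expect a burst followed by collapse. If the endpoint comes much later, watch what moved. Be wary when many beetles finish together, as a shared flicker or the end of the video can cause that.
4. Judge a sample of every stock by eye, in both the ramp and the steady check. Subtract manual from automated scores within each assay, so that positive differences mean the program runs late. Test for a method effect and a method-by-stock interaction.
5. Note when each beetle last crosses the tube's midline, using the body centre for both scoring methods. State how many never cross.
6. Compare total distance walked, which may separate stocks with similar final movements.

The upward tendency is not widely verified and may disappear with dry arenas or better filtering, so there is no standard amount to deduct. Unchecked scores often preserve rankings, but give growers an absolute temperature only after the manual comparison.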